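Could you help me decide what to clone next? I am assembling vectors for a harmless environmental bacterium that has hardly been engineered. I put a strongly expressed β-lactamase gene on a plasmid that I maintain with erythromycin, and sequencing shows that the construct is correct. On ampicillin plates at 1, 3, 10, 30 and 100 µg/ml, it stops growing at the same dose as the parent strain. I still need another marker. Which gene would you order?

Hold the order, because your result covers only ampicillin on agar at widely spaced doses. The same gene may work with carbenicillin or in liquid.

Compare both strains with each drug, on plates and in broth, at 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml. Your jump from 10 to 30 could hide an entire usable range. Wherever only the marked strain grows on agar, try selecting fresh transformants beside a no-DNA control and verify the plasmid. Buy another gene if neither drug separates the strains in either medium.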